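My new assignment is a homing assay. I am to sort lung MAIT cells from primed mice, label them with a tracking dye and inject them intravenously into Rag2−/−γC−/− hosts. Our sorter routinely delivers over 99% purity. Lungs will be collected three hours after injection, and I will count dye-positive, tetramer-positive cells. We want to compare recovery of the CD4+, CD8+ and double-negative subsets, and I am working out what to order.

Sort purity becomes inadequate when rare conventional T cells have weeks to multiply in empty hosts. For that kind of experiment, I would order anti-CD4 and anti-CD8 for a short early course, which clears contaminants while leaving the eventual MAIT frequency and subset mix mostly intact.

These lungs come out after three hours, though. That allows no meaningful outgrowth, so the sort is enough and I need no depleting antibodies. I will confirm purity, record the input composition, and divide the number recovered by the number injected for each subset.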